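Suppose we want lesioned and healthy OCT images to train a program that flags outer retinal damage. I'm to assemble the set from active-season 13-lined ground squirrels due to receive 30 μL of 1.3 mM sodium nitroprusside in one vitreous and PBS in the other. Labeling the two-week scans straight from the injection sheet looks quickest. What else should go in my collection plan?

Those labels would put lesions in my healthy class. At this dose, about every second PBS eye is damaged too, through a route that remains unclear. Some look as bad as the treated eye, so checking left against right won't rescue the labels.

I need pre-injection scans of both eyes, repeated at the same several locations on day 14. Every fellow eye gets graded as possibly lesioned. I'll label each scan by change from its own baseline and take my healthy post-injection examples from separate animals randomized to vehicle alone.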